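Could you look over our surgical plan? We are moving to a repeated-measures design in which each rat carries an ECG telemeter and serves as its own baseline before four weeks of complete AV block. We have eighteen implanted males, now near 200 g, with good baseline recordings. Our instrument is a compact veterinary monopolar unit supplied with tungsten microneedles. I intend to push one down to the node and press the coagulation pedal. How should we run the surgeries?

Replace the microneedle before you operate. On a veterinary unit as on any other, tissue coagulates onto a buried electrode, and pulling it free can rip the heart. You could lose half of your implanted animals and get durable block in very few. Current applied to the outside of the heart reaches the node without leaving a hole.

Make the electrode from about 3 cm of straight 0.8 mm wire. Polish its end into a smooth dome and secure it in the handpiece with insulating tape. If your kit includes a 2 mm ball, leave that aside too. At that width it usually catches the aorta, with lethal bleeding.

Rehearse on a few rats without transmitters. Experience elsewhere is mixed, needles have served some groups, and generators differ, so you need your own figure for sustained block per animal entering surgery.

Then proceed in this order:

1. Under your approved anesthesia, ventilation and pain relief, enter the right third intercostal space. Follow the telemeter maker's electrosurgery precautions.
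2. Sweep back the right auricle with a pointed cotton swab, which is less apt to slip or injure it than forceps.
3. Identify the fat lying between the auricle and the aortic root. Lay the dome lightly on the myocardium between that fat and the aorta, keeping clear of the aortic wall.
4. Apply coagulation current at 25 W for 3 seconds, or 20 W for 5. Lower power needs the longer time.
5. Check that the atria and ventricles beat independently, with a slow, steady escape. Give one more application only if block is absent a minute later.
6. Supervise the first two hours closely for collapse or resumed conduction.
7. Score five-minute tracings at weeks one, two and four, and search the telemetry for intermittent conduction that they could miss.
8. Finish with trichrome staining for nodal scar, including some shams touched with the power off.

Expect ejection fraction to fall. Any extension beyond four weeks needs its own validation.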